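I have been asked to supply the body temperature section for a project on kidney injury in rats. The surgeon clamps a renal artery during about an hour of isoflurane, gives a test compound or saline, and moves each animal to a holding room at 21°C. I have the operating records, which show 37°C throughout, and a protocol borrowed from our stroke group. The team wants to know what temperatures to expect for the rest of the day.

My operating records end just when the pad stops supplying heat. The gas will clear quickly, but heat conservation and production can lag behind waking. I should therefore predict about 34.5°C some 45 minutes into recovery, saline animals included, followed by a climb over a few hours.

I cannot borrow a fever from the stroke protocol either. Even hypertensive rats with filament strokes tend to run at only 37–38°C with warming, so I would need evidence before crediting any injury with extra heat. My estimate has a thin basis in minor surgery on one strain, and kidney injury may change it.

To check, I will implant loggers in pilot sham and injured rats, sample every five minutes for 24 hours, and record cage-side air temperature. Cages will sit half on a 37°C mat for about six hours, with more time if late dips appear. For each rat I will extract the minimum, its timing, and the minutes below 36°C. Matching groups will reassure me only if both are actually warm.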